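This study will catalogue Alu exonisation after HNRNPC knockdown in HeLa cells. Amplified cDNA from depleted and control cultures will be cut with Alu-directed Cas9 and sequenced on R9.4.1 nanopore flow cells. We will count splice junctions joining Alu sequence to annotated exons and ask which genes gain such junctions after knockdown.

Rare junctions require depth, but dephosphorylation alone leaves adapter occupying most pores with these libraries. To remove nearly all that occupancy, we will first block 3′ ends, treating 2 µg cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours). Heat inactivation, bead purification, dephosphorylation and cutting will follow. Thermolabile protease digestion (56 °C, 10 minutes; inactivation at 70 °C, 15 minutes) will precede tailing and ligation, roughly quadrupling yield. Because the combination increases early output about fortyfold, knockdown and control libraries will both receive it.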